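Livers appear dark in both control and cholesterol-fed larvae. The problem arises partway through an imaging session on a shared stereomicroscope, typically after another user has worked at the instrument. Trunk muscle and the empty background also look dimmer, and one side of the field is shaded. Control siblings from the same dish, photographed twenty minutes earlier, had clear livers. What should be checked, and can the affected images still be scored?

Most likely the previous user moved the transmitted light mirror or left the base on oblique illumination. A dim, unevenly lit background points to the optics.

Remove the dish, select brightfield and adjust the mirror until the empty field is even. If shading persists, look for a partly inserted filter or slider, then check the diaphragm, lamp and camera exposure. Rephotograph an earlier control, whose liver should look clear again. If the field stays uneven, use another scope.

Don't score liver darkness in the affected images, even after background correction, because lighting angle changes apparent opacity. Use the backgrounds to identify those images and reimage the larvae today, or fix them for Oil Red O. Mark the mirror position, lock the exposure, and photograph a blank field and a control after every handover.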